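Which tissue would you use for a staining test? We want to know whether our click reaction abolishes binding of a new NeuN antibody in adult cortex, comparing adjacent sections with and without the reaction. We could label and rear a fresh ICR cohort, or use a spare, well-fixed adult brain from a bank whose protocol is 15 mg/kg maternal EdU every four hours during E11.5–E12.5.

Any adult from an intensive prenatal regimen may be an unusual survivor. That matters when the animal has to represent its cohort, or when you need a dependable supply. This particular schedule loses nearly all pups around birth, for unknown reasons, which is why cohorts to be reared from that window get four injections six hours apart.

Your comparison, though, is between neighboring sections of one brain. However many littermates died, both sections share that history, and it cannot determine whether the reaction destroys antibody binding.

Take the banked brain. Run one section through the click reaction, leave its neighbor in buffer, then stain and image both identically. Rearing new animals would add months without improving the answer.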